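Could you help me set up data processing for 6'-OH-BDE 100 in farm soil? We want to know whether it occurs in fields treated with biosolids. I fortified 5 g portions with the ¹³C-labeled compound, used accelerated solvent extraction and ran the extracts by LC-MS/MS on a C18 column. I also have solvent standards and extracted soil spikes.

This compound and its label both transform into a slightly earlier-eluting, unidentified OH-pentaBDE, especially during accelerated solvent extraction. Integrating the parent alone therefore loses signal and risks false negatives. That behavior is known from sediment work, so first compare your soil spikes with a standard, looking for the earlier peak in both channels. If it appears, use each injection's labeled trace to locate the pair. Total the two labeled areas, total the confirmed, coeluting native areas, and divide native by labeled. Calibrate the same way, and report spike recoveries because correction may be incomplete.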